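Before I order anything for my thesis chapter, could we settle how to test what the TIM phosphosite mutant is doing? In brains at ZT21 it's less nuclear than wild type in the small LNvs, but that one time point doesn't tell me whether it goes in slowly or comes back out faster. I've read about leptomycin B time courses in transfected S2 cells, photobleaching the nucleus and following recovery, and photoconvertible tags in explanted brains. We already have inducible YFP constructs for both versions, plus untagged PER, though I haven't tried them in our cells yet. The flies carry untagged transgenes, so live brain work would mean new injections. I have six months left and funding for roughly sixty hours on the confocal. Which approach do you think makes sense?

I'd do the leptomycin B time course in S2 cells. It addresses entry versus export with constructs you already own, and fixed samples fit your confocal budget. New flies could take three or four months before you even started troubleshooting explants.

1. Spend the first month checking that the mutant is also less nuclear in your cells. Cotransfect each TIM-YFP with PER, induce, and fix every two hours for about twelve hours on concanavalin A coated coverslips. Run this with and without full-length importin α1, which imports TIM and seems scarce in some S2 sublines, so both versions could otherwise look equally slow. If it makes wild-type entry earlier or more complete, include a fixed amount from then on, keeping matched wells without it because excess might hide a subtle defect. Blot both versions too, since reduced stability could mimic a transport defect.
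2. If the difference holds, add 10 to 20 nM leptomycin B or vehicle just before wild type starts accumulating, which may be within two hours of induction with added importin, and fix at 0, 1, 2 and 4 hours. Include a GFP reporter with a CRM1 export signal to show that the drug works. Keep the stock in its supplied alcohol, as it is unstable in DMSO or when dried.
3. Measure nuclear to cytoplasmic ratios blind in about 50 similarly bright cells per condition, across three transfections. Budget roughly ten confocal hours for the pilot and thirty here.
4. Compare the initial slopes, because even slow import can catch up eventually. If blocking export restores the mutant to the treated wild-type rate, faster export is the likely explanation. If it still lags, entry is impaired, and I'd check PER binding by co-immunoprecipitation. Partial rescue could mean both.

Keep the remaining twenty hours for nuclear photobleaching if the result is ambiguous. It gives rates without a drug, but it is slow, and recovery reflects both import and export.

If the mutant looks normal in S2 cells with and without added importin, go back to your existing flies and stain brains every two hours from ZT16 to ZT24, with PDF marking the small LNvs. That distinguishes delayed from persistently weak accumulation, and you could then try leptomycin B on explants with fixed staining. For now, order only what the pilot needs, including a constitutive importin α1 plasmid.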